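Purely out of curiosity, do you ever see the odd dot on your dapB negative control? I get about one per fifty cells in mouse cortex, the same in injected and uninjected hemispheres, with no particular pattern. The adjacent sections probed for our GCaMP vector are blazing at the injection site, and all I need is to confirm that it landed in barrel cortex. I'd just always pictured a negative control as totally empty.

Yes, the odd dot is normal with dapB, and one per fifty cells is very clean. The usual RNAscope acceptance limit is less than one dot per ten cells. With that much amplification, an occasional nonspecifically stuck reagent molecule or autofluorescent speck will show up, and seeing the same scatter in both hemispheres fits ordinary background.

It has no bearing on your blazing GCaMP signal, so go ahead and confirm the location. A low-magnification image with DAPI, matched to the atlas, is usually enough, and the barrels often show in layer 4. Take a short exposure too, so saturation doesn't hide the center of the injection.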